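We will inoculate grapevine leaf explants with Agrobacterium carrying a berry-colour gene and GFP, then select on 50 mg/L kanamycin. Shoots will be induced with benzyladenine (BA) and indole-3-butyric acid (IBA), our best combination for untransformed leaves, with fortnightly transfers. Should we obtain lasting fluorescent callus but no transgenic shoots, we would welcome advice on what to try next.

Most reviewers would suggest a heavier inoculum, but lasting fluorescence would show that DNA is already getting in. My concern is that the recipe was chosen on material in one state and will be used on material in another. An optimum need not survive such a change. Here, healthy leaves may greatly overpredict what infected cells do under selection, and you could spend a season repeating infections on a medium that gives them no shoots.

Make your fallback a new hormone screen, using inoculated explants on kanamycin. Raising IBA alone may achieve nothing: in one cultivar, for unknown reasons, indole-3-acetic acid (IAA) yields transgenic shoots where IBA fails. Cross BA at 1.5, 2.0, 2.5 and 3.0 mg/L with each auxin at 0.1–0.5 mg/L, in steps of 0.1. If leaves are scarce, concentrate around 2.5 mg/L BA with 0.4 mg/L IAA, a tentative optimum. Keep each combination from preculture through shoot formation, and rank by independent fluorescent shoots per inoculated explant.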